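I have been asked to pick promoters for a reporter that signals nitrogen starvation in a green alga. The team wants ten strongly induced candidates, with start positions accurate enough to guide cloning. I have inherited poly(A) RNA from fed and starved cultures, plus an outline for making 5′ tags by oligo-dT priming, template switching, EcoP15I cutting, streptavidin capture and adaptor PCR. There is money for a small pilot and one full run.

Each tag arises when reverse transcriptase reaches a template's end and continues onto the switching oligo, picking up its handle. Conceivably, a copied oligo-dT primer offers such an end too. Whatever the route, plain primer can generate reads of itself, leaving fewer real tags. My induction ratios would suffer, since the best candidates have small counts in fed cells.

My instinct was to biotinylate just the switching oligo, but that leaves these byproducts unchecked. I will put 5′ biotin-TEG on the oligo-dT too, and on both primers for making double-stranded cDNA. Captured 3′ fragments should stay minor, provided I make the switching handle unique and amplify from it and the ligated adaptor.

I have only weak evidence for the suppression and no figure for it, so I will search the raw pilot reads for the primer in both orientations.

Then I will scale counts to tags per million mapped, with no length adjustment, and rank starved-to-fed ratios. After confirming the leaders by qRT-PCR, I will clone the regions upstream of their tag peaks.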